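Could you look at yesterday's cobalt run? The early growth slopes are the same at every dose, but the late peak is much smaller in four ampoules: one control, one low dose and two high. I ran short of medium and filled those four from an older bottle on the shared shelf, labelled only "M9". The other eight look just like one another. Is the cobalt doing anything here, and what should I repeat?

From what you describe, cobalt has no detectable effect at these doses. The small peak follows the old bottle, even in a control, while the other eight agree regardless of dose.

Most likely that bottle had less glucose or lacked a supplement such as magnesium or trace elements, so growth started normally but ran out early. A different pH or buffer strength is the next possibility. Analyse those four separately and record why.

1. Make one fresh batch of medium, enough for the whole run plus spare, and label it with the recipe and date.
2. Repeat the control, low and high doses, and add a dose five to ten times higher to find where inhibition starts. Use three ampoules each, with one inoculum, equal volumes and randomised positions.
3. Watch for cloudiness when adding cobalt, because it can precipitate with the phosphate in M9. If that happens, or the highest dose still does nothing, switch to a low-phosphate medium such as MOPS minimal.
4. Compare growth rate, peak time, peak height and total heat, since the early slope alone can miss a delayed effect.

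If you want to confirm the bottle's fault, check its pH and run cobalt-free cultures in old medium, old medium plus glucose, and fresh medium. Recovery with glucose would point to carbon shortage.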